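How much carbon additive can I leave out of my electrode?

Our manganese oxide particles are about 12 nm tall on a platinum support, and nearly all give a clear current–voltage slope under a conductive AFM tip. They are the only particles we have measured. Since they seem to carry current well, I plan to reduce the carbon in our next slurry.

These curves cannot justify removing any yet. Tip–substrate leakage can masquerade as conduction up to roughly 20 nm, far past tunnelling distances. Reports vary, and the limit is sometimes much lower, so check your instrument.

Measure vaterite and gold particles under the same dry conditions, plotting the zero-bias slope against measured tip height above the platinum. Credit your oxide with conduction only above the height where vaterite drops to noise and gold stays high. Below that, the result is inconclusive, and you need thicker, continuous pieces of oxide.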